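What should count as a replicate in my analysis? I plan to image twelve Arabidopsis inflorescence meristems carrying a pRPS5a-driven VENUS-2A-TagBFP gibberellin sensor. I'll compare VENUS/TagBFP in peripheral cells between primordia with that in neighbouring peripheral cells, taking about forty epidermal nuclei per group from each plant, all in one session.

Before counting replicates, ask whether a regional comparison of ratios is fair, because no sample size cures a baseline that differs between the groups. This reporter has an unexplained low ratio at the meristem centre, even with no degron. Comparing centre with periphery can therefore overstate stem-cell signalling, and requires a nondegradable line.

That bias needs one group to lie in the central dip. Both of yours are peripheral, where the degron-free ratio is nearly even, so the pattern between primordia can be read without correction.

Use the plant as your replicate. Take each group's median ratio within each meristem, and analyse the twelve paired differences, reporting their mean and confidence interval.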